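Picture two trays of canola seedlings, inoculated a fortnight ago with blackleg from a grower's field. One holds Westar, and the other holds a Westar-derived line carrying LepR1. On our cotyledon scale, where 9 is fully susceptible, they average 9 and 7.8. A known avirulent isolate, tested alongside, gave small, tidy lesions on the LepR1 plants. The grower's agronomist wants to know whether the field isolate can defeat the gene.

Your answer today is "undetermined." A resistance gene's effect depends on the plant around it, and Westar can let an avirulent isolate score near 8. Those tidy control lesions prove little, because only some isolates expose the weakness. Move the test to a strong background, such as Topas-LepR1, validated with several avirulent isolates and a virulent one. Inoculate plain Topas too, requiring a score above about 8 by day 14. If both lines collapse alike, call the isolate virulent. If Topas-LepR1 holds at around 3 or 4, call it avirulent.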